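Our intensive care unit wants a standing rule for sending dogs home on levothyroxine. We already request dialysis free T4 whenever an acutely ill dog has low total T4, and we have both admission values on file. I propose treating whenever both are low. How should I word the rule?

Most people would let the second low result trigger treatment, since free T4 is usually normal in sick dogs. That reassurance, however, counts dogs with normal total T4. Once total T4 is low, anywhere from a few percent to over half of euthyroid patients may also have low free T4. Laboratories disagree for unexplained reasons, so request your own laboratory's rate for that subgroup. Word the rule this way: "Low total and free T4 during acute illness do not establish hypothyroidism. Repeat both after recovery, two to four weeks after discharge."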